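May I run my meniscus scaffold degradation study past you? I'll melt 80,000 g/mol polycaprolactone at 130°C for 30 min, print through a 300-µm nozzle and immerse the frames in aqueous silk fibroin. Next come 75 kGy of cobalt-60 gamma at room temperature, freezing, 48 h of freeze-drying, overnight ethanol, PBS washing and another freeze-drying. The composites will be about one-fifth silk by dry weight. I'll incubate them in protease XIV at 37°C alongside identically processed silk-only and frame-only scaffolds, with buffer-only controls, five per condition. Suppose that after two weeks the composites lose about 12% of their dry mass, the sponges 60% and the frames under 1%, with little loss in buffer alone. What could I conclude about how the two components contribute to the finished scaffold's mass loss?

Let me start with the mass balance. In 100 mg of composite you have about 20 mg of silk and 80 mg of polycaprolactone. If the silk loses 60%, as it does alone, that is 12 mg. The frame, at under 1%, adds less than 0.8 mg. The prediction is therefore roughly 12–13%, which matches your composites. Little loss in buffer means that this is enzyme-dependent, with little simple leaching or handling loss.

I do pause at 75 kGy, because that dose can both cut and crosslink polycaprolactone chains. Ethanol should do little to it chemically. Could the processing have made the frame degradable enough to contribute? Your frame-only controls went through the same irradiation and ethanol and still lost under 1%, so whatever changed is already included in that figure. For the frame to matter, it would have to erode far faster simply because silk surrounds it, with the silk slowing by just enough to compensate. I see no reason to expect that, as protease XIV attacks protein readily and this polyester hydrolyses over months to years.

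You can conclude that silk digestion accounts for essentially all of the finished scaffold's mass loss over these two weeks, while the frame keeps nearly all its mass. The components behave approximately additively, with no sign that the frame appreciably protects the silk or that the silk speeds erosion of the frame.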